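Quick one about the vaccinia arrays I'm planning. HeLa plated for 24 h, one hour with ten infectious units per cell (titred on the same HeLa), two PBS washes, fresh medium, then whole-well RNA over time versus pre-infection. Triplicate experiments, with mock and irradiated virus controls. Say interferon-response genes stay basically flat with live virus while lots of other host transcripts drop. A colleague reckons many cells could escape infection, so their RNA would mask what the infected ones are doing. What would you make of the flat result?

The escape argument can be sized directly. At ten infectious units per cell, the Poisson uninfected fraction is e^−10, or about 0.005%. Titration on the same HeLa removes the main calibration mismatch, and even if adsorption delivered only three effective units, about 95% of cells would be infected. Moreover, uninfected cells could only dilute an induction: with half escaping, a tenfold rise would still read as 5.5-fold. The widespread fall in host transcripts itself indicates that most cells are affected.

The other question is whether infected and pre-infection RNA are comparable. Host shutoff and accumulating viral messages change the mRNA pool, so scaling errors need not cancel. However, normalizing to a falling host background would tend to inflate interferon-response signals, and hiding a strong induction would require a similarly large error in the opposite direction. Transcripts near array background also cannot visibly fall, so flatness need not mean that they are spared from shutoff. The mocks cover washing, fresh medium and time in culture.

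The flat result is therefore best read as a real absence of appreciable interferon-response induction in infected cells, and masking by uninfected cells is not a credible explanation. It fits vaccinia's known antagonism of sensing and interferon signalling, together with host shutoff. Induction by irradiated virus would support active suppression requiring viral gene expression. If that control is also flat, the conclusion remains no induction, without distinguishing suppression from weak sensing in these HeLa cells.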